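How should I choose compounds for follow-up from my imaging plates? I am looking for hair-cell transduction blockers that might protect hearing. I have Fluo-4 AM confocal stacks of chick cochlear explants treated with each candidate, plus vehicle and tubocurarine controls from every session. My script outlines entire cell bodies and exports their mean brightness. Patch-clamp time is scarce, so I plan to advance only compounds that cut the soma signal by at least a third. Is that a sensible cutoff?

In hair cells loaded with Fluo-4 AM, the upper soma contains bright puncta that persist when transduction stops, apparently because organelles trap the dye. Your outlines include them, so your cutoff could reject excellent blockers.

If a fraction f of the control signal is trapped and the cytosolic treated/control ratio is r, you measure f + (1 − f)r. Suppose half is trapped. A compound that halves the cytosolic signal then shows only a 25% drop and fails your test. Fix the regions before choosing hits.

1. Reslice the stacks along each cell's long axis. Confirm that the somata are unsaturated, especially if you set exposure on the bundles.
2. Plot bundle-to-base intensity for several vehicle and treated cells to find how far down the puncta reach.
3. Change the script to measure from halfway down the soma to just inside the basal pole. This is the essential correction. If puncta reach lower, move the top edge down by the same rule for all compounds.
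4. Remove very bright, extruding cells and those with splayed bundles. Do not filter on dimness, which would discard your hits.
5. Divide each region's mean intensity by that session's vehicle mean. Score bundles separately as supporting evidence.
6. Set the cutoff using your remeasured controls. Tubocurarine at 100 µM should remove roughly half the basal signal or a little more. Control cells vary by about a third of their mean, so judge compounds on averages across cells and explants.

If tubocurarine dims bundles but hardly affects your regions, look for remaining puncta. These expectations come from chick tissue in 0.5 mM calcium, so let your own profiles and controls guide you under other conditions.

Keep the patch-clamp confirmation. The basal response probably reflects hyperpolarization closing voltage-gated calcium channels, so a compound that blocks those channels directly could also score as a hit.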